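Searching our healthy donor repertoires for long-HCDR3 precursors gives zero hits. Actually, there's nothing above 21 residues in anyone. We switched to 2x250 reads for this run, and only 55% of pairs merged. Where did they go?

They are most likely in the 45% that didn't merge. A 2x250 run gives 500 bases, so with a 20-base overlap you can only assemble about 480, and less after trimming. A full heavy-chain amplicon with primers and a UMI is already near that limit, so long HCDR3s drop out first. Healthy repertoires should have several percent above 21 residues.

- Plot merged read lengths. A cliff around 470 to 490 bases points to insufficient overlap.
- Run IgBLAST on the unmerged reads from the J or constant end. These usually span HCDR3 and enough V to anchor it, so the long loops should reappear.
- If they don't, check for a maximum length filter in the pipeline, then for a tight gel cut during library preparation. Passing a few simulated long sequences through the pipeline tests the software quickly.

You can probably rescue this search by calling HCDR3 from that single read and using its mate for V assignment. Gentler trimming may recover borderline pairs, but allowing tiny overlaps creates false joins.

For full-length sequences, rerun the existing libraries at 2x300 if that covers the insert. Otherwise, shorten the amplicon with framework primers, accepting some lost V sequence. Don't estimate precursor frequencies from the current merged set.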